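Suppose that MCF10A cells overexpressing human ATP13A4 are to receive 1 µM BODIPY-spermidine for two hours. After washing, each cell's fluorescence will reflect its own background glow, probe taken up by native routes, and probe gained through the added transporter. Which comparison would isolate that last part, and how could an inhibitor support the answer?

Write fluorescence as F = B + T, where B is background plus native uptake and T is ATP13A4-driven uptake. A drug removing a fraction f of T, with B unchanged, lowers F by fT.

Benzyl viologen inhibits native MCF7 uptake, but here its f is indistinguishable from zero. Subtraction therefore hides an uptake increase of at least tenfold.

Inactive D486N overexpressers supply B, giving T = F(wild type) − F(D486N). The spermidine analog MGBG has a positive f, though not necessarily one. So calculate T from the mutant, and demonstrate inhibition by pretreating both lines with 10 µM MGBG for 30 minutes, checking viability.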